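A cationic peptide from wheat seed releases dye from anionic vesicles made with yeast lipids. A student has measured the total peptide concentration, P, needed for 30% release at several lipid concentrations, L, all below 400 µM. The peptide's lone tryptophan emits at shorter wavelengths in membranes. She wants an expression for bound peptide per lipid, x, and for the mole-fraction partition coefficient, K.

With free peptide F and water concentration W, conservation gives P = xL + F. Defining K = xW/F yields P = x(L + W/K). Fitting leakage doses assumes equal release means equal x, which linearity cannot prove. The resulting K may be severalfold high, though evidence is limited.

Emission, however, sums free and bound contributions. Fit blank-corrected spectra of matched, dye-free samples with two log-normal bands, fixing the free position and width from a buffer standard of concentration C and amplitude A₀. Free amplitude A scales with concentration, so F = CA/A₀ and x = (P − F)/L. Evaluate each condition separately, since K can vary non-monotonically with P and L.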